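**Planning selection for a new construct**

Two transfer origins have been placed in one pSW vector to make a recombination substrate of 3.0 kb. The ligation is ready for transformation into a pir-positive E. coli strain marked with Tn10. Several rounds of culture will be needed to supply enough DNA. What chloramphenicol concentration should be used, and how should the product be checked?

Choose about 10 µg/ml for the first plates and every subsequent broth, raising it only if the empty host grows. The customary 25–40 µg/ml can enrich difficult constructs that have captured the host's IS10 immediately before cat, where it probably boosts resistance. This plasmid would then measure 4.3 kb, yet pass any check confined to its insert. Size the backbone separately with enzymes that do not cut IS10, and replace clones showing a 1.3 kb gain. Support for this dose comes from few constructs, so compare successive preparations with the earliest DNA.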